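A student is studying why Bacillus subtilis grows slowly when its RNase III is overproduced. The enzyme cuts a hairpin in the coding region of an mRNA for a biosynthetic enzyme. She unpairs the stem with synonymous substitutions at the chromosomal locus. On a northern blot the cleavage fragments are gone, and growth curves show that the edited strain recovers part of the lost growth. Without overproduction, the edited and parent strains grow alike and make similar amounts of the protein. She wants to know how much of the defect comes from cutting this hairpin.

Before interpreting a partial rescue, ask whether the edit could have given the RNA another way to be destroyed. In a nuclear gene of a eukaryote, synonymous changes can create a 3′ splice site. If a usable 5′ splice site lies upstream, the spliceosome can then divert transcripts into decay, and rescue understates the role of cleavage despite a clean blot. That possibility calls for a sequence check, a small in-frame deletion and a 5′ splice site mutant.

Bacillus subtilis, however, is a bacterium and has no spliceosome. Those controls have no purpose here, and the student can use her allele as planned.

She should fit exponential growth rates to replicate cultures grown side by side. The rescued fraction is (E − P)/(U − P), where E is the rate of the edited strain during overproduction, P is that of the parent during overproduction, and U is their shared rate without it. She reports this fraction, with its uncertainty, as the contribution of cleavage at this hairpin under her conditions.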